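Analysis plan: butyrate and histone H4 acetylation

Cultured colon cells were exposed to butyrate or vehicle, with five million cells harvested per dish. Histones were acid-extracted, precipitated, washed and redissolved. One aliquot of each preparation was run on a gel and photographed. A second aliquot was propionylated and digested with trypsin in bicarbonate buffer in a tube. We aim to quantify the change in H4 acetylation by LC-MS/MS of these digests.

The new N-termini will be labeled with phenyl isocyanate (PIC) under the ordinary in-solution conditions. Those conditions fall short when peptides are recovered from gel pieces. Such samples call for 3 µl of fresh 5% PIC per 10 µl for 90 minutes at 37 °C, since prolonging the reaction may not suffice by itself. Here, the gel served only to inspect a separate aliquot. The material being measured is a clean solution digest, and there is no evidence that it needs the stronger treatment.

Each digest will be adjusted to 10 µl in triethylammonium bicarbonate at pH 8.5. Under a fume hood, it will receive 3 µl of freshly diluted 1% (v/v) PIC in acetonitrile, followed by 60 minutes at 37 °C. Samples will then be acidified with trifluoroacetic acid, diluted, desalted and run on a gradient suited to the labeled peptides.

Routine quality control will treat N-terminal PIC (+119.0371 Da) as a variable modification, so that any unreacted peptide can be seen. We will then compare the relative abundances of the acetylated H4 forms between treatments.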